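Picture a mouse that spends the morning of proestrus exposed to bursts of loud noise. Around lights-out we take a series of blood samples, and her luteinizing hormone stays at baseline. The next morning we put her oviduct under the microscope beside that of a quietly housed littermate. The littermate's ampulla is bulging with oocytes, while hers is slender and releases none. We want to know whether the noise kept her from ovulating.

We cannot say yet. The ampulla is a waiting room, and finding it empty does not tell you whether anyone has passed through. Had she ovulated early, you could see exactly these results.

So pick up your fine needles and open that oviduct all the way to the uterus. Then do the other side. Count the oocytes, note where each one sits, and note any damage. If they lie beyond the ampulla, she ovulated, apparently ahead of time. If both tubes are empty after a complete search, you may say that no ovulation was detected by collection, though it might have come later. Keep her hormone result as a separate score.

How often will this change your answer? Think of perhaps a tenth of mice with no detected surge, but the evidence is slim and groups differ greatly, so measure it in your colony. Remember, too, that position does not prove an early hormone surge, and the trigger remains unknown. To test the timing, collect oviducts earlier in another set of mice.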